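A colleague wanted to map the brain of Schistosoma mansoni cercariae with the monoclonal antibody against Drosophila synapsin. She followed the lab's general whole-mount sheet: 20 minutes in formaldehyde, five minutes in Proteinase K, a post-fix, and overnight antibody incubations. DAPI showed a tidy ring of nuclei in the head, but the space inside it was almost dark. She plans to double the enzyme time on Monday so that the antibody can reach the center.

The plan needs changing, because Proteinase K impairs synapsin staining, probably by digesting the epitope. The antibody may already reach the brain and find little to bind, so a longer digest is likely to make matters worse. She should take fresh cercariae and omit the enzyme entirely. She should fix them for 2 hours in 4% formaldehyde, rinse, and permeabilize for 20 minutes in 1% SDS in PBS, then rinse, block and stain. The damage from protease has not been quantified, but a digested aliquot processed alongside would let her judge it.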